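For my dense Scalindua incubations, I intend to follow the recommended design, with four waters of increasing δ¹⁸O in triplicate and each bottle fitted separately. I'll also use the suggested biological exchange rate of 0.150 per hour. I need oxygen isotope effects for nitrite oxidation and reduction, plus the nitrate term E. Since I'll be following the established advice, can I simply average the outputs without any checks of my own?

No, I still have to look. Graded waters reveal label-dependent drift without curing it. Fixing exchange at 0.150 flattens the reduction trend but leaves roughly 3‰ of scatter, while oxidation keeps drifting and takes E with it. That rate is only one setting in a sensitivity check, so I'll also try 0.108, 0.120, 0.132 and 0.180 per hour. I'll plot my estimates against water δ¹⁸O and average only those that are precise, agree and don't just mirror their priors. The rest I'll report by water, carrying their range as uncertainty.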